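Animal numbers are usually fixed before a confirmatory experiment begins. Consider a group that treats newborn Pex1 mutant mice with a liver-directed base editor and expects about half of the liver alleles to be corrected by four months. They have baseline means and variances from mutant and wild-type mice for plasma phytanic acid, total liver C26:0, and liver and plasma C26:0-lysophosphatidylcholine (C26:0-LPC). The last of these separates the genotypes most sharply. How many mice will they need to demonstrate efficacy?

Sample size depends on the change that treatment produces, which can be far smaller than the gap between genotypes. For C26:0-LPC, assume roughly zero change at four months, even in liver. No practical group size would make it a good primary endpoint.

Total hepatic C26:0 should nevertheless approach wild type. That assay sums chains released from many lipids, whereas LPC is a minor pool with its own supply and turnover. Diet-derived phytanic acid should also normalize because corrected liver clears it.

Choose one of these responsive markers and set the expected difference as d = f × (untreated mean − wild-type mean), where f is the anticipated fractional rescue. A value such as 0.7 allows for incomplete recovery. For 80% power at a two-sided 5% level, each group needs about 16 × (SD/d)² mice, where SD is the within-group standard deviation. Confirm small answers with a t-based calculation, and allow for losses.

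Keep C26:0-LPC as an exploratory measurement in the same animals. Evidence for its persistence covers only one mouse model through 16 weeks.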